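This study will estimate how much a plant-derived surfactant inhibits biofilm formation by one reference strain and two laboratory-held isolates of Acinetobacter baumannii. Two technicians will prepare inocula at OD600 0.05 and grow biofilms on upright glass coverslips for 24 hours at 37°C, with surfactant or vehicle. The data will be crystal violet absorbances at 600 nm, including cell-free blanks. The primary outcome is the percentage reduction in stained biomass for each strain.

Conventional practice is to shake the starters and regard OD-matched inocula as interchangeable, but this overlooks carryover from the starter. Shaking leads to substantially thinner 24-hour films, narrowing the range in which inhibition can be seen.

Both technicians will therefore use static starters, grown for about 24 hours at 37°C in low-salt LB, mixed only at harvest and diluted immediately. Vessel, volume, age and agitation will be standardized and logged.

Because the magnitude of the benefit is poorly known, each strain will first undergo a pilot with at least three independent cultures per starter condition, matched for age and inoculum density. Gain will be the blank-corrected static mean divided by the blank-corrected shaken mean. The main experiment will proceed once scatter is small relative to the reduction of interest. Weak controls will prompt a review of starter handling first.

Inhibition will be calculated within each starter as 100 × (1 − corrected surfactant signal/corrected vehicle signal), then summarized by strain. Any run with a shaken starter will be reported separately. No conclusions about viability will be drawn.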